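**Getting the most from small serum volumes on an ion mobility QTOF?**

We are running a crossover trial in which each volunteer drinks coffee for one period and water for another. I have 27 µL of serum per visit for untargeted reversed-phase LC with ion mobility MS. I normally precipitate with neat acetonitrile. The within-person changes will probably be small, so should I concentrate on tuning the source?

**Accepted answer**

Each intensity reflects two stages, extraction and detection, and tuning helps only the second. During extraction, acetonitrile appears to carry protein-bound metabolites into the pellet in varying amounts. Neither mobility separation nor pairing visits removes that tube-to-tube noise.

Put formic acid into the serum first, reaching 1% by volume. For 27 µL, that takes 3 µL of a 10% aqueous solution. Mix for 30 seconds and keep the wait on ice brief and constant. Next mix in 120 µL of cold acetonitrile, chill for half an hour, and centrifuge cold at 16,000 × g for 15 minutes. Weaker acid will not deliver the gain, nor will acid added to the autosampler vial.

You can expect larger peaks in either polarity, with repeatability benefiting principally in positive mode. The binding explanation is tentative and gains may vary between labs, so test five or more replicates of pooled serum with and without acid. If intensities and CVs improve without sacrificing compounds you need, apply it to all visits, blanks and controls.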